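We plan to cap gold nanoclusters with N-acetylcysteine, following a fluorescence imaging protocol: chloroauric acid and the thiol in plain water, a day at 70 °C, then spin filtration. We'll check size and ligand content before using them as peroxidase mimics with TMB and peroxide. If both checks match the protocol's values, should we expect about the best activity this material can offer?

You would be making a catalyst by a method chosen to make a fluorophore. When a procedure changes jobs like that, matching its specifications shows that you copied it faithfully, but says little about a property its authors weren't selecting for.

Your unbuffered mixture will be acidic, and that matters in a close relative. Glutathione-capped gold clusters grown at their natural pH of about 2 oxidize TMB some 30 times more slowly than those grown at pH 10, although size and ligand content are similar. Gold oxidation state or ligand bonding may be responsible. Your batch could thus pass both checks and still lead you to underrate the material. With a different thiol, however, that is only a suspicion, and I can't promise the same gain or best pH.

To settle it, set up small reactions, leaving one unadjusted and bringing the others to several pH values up to 10 or a little beyond with NaOH, all before heating. Purify them alike and compare at equal gold concentration, using the initial slope at 652 nm minus a cluster-free blank. Whatever the growth pH, start with the assay near pH 3, and scale up the fastest preparation.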